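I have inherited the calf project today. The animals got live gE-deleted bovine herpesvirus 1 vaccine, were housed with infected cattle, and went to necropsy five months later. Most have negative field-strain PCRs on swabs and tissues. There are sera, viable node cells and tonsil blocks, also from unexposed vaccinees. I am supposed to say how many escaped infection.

PCR could miss a calf that caught the virus and shut it down. Only field virus makes gE, so that is my marker. Besides gE serology, I'll test node T cells against gE peptides absent from the vaccine, subtract medium background, and score gE-stained tonsil blind. Unstained calves still need the T cell test, as memory can outlive antigen. I don't know these assays' accuracy, so I'll check the unexposed vaccinees. Calves with only reproducible traces get their own column, probable controlled or cleared infection, between overtly infected and wholly negative.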